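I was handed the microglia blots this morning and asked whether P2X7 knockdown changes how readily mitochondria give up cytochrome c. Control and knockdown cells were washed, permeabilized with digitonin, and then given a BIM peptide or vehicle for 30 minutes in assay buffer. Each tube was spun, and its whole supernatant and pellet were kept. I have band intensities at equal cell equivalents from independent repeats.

A hasty answer could get this wrong by rejecting good supernatant data just because the labels say microglia and P2X7. That combination worries me when intact cells spend many hours with something like amyloid β. They appear to pack released cytochrome c into microvesicles, with loading dependent on P2X7, and discarding the medium can then shrink or flip a difference.

These cells, though, were permeabilized before they met the peptide. Cytochrome c leaving their mitochondria simply diffused into the assay buffer, and all of that buffer was kept. I have no period of export from intact cells to account for, and no need for a vesicle preparation.

I will therefore use the ordinary released fraction, S/(S + P), where S is the supernatant signal and P is the pellet signal. After confirming that the bands are unsaturated, I will subtract each line's vehicle fraction from its peptide fraction. Then I will report the difference between lines in percentage points, with a confidence interval across the repeats.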